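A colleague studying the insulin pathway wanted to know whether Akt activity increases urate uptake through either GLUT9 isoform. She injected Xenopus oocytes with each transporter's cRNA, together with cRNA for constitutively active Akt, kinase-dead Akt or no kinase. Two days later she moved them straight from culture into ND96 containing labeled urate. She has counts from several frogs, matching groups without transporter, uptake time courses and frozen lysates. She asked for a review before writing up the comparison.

Her choice of ND96 is reasonable, and the analysis can go ahead.

The buffer becomes a concern when added insulin must act through the oocyte's endogenous receptor. In that setting, as little as 2 mM external K⁺ can hide a large response and invert the apparent order of isoforms. The remedy there is to substitute NaCl for KCl during both hormone exposure and uptake.

Here the stimulus is constitutively active Akt. It works downstream of the receptor and needs no hormone, so there is no receptor response to uncover. Removing K⁺ would introduce an unphysiological condition and could alter the two baselines by different amounts.

I recommend finishing in the ordinary way.

1. Inspect the time courses and use an interval over which even the fastest group is linear. A plateau would compress any stimulation.
2. Subtract the matching group without transporter from each condition. This keeps any effect of Akt on native urate uptake from being credited to GLUT9.
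3. Blot the lysates for both Akt constructs and for phosphorylation of an Akt substrate. An unchanged uptake means little unless the active kinase was present and working.
4. Blot for GLUT9 as well, because co-injected cRNAs can compete for translation.
5. Use kinase-dead Akt as the main reference, since it matches the cRNA load. Compare it with the transporter-only group to see whether it has an effect of its own.
6. For each frog and isoform, calculate the ratio and the difference between active-kinase and reference uptake. Summarize across frogs with confidence intervals, and test the isoform-by-kinase interaction before claiming that one isoform responds more.

The write-up should state whether sustained Akt activity changes urate uptake in oocytes assayed in ND96. Whether insulin itself does so is a separate question, and she does not need another buffer to answer the one she asked.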